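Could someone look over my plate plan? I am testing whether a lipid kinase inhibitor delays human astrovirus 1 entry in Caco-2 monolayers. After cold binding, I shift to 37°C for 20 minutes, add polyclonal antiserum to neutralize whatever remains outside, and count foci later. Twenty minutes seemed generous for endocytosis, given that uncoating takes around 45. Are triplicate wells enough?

You are stopping with polyclonal antiserum, and astrovirus escapes that slowly. Expect half-escape near two hours, well after half-maximal uncoating, even though uptake physically comes first. At 20 minutes, your controls may be too empty for triplicates to reveal inhibition.

Using vehicle only, add your serum at 0, 30, 60, 120, 180 and 240 minutes. Time zero should give almost no foci. Test the drug where foci with serum divided by foci without reaches 0.5, adding earlier or later samples if needed. Sera vary, so two hours is only a fallback.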